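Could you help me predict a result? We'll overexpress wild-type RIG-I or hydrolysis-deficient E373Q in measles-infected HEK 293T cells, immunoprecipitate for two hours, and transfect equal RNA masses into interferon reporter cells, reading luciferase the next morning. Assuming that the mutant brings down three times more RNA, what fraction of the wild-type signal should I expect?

Your extra RNA has to fit on the same pool of protein, and newcomers to a finite space tend to evict somebody. Enzymes anchored together on yeast fat droplets can underperform, probably for want of surface. Your surface is RIG-I, which without hydrolysis probably clogs with host RNA at the expense of viral RNA. Simply dividing by three will overestimate the signal.

Expect roughly background, because E373Q's RNA is essentially non-stimulatory in this system, though I can't promise an exact fold difference. Start at 250 ng per well in 24-well plates, with irrelevant-protein and RNA-binding-mutant pulldowns to mark the floor. Dilute the wild-type RNA until it meets that floor. If the mutant sits there too, report its activity as below that of the last detectable dilution.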